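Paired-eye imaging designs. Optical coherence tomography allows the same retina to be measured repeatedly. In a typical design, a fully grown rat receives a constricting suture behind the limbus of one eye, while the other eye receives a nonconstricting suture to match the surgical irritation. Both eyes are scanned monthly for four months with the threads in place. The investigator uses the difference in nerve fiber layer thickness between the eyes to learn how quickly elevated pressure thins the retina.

A difference between eyes reflects the full effect of hypertension only while the comparison eye stays at normal pressure. A loop that simply lies flat cannot ensure this. It appears to tighten with time and often takes pressure from about 10 mmHg to 20 or more in three to five weeks, even after the eye has stopped growing. Both retinas may then deteriorate, hiding part of the damage.

1. Establish the fit in pilot animals. Photograph loose loops, track pressure for five weeks or longer, and use those that stay normal as templates. There is no established gap size, and the evidence comes from few rats.
2. Enroll spare animals, since even loose loops sometimes raise pressure. Count rats when planning numbers, because fellow eyes are not independent.
3. Record baselines and fix the acceptance rule. If baselines support it, require at least 80% of each comparison eye's readings to fall below 20 mmHg.
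4. Thread 8-0 nylon through five or six subconjunctival anchors, 1.5 mm behind the limbus. Use a slipknot secured with three simple throws.
5. On the comparison side, leave the exposed segments standing visibly clear of the conjunctiva. This is the decisive step. Look again after the last throw and replace any flat loop, however easily forceps pass beneath it.
6. On the experimental side, tighten until forceps no longer pass easily. Expect about 45 mmHg at two minutes. A normal value in the other eye does not show that its loop is loose enough.
7. Measure both eyes weekly, awake and at one time of day, through the final scan. Review each trend, apply the rule and report excluded pairs.

Calculate thinning from the accepted pairs. If vision is also tested, compare it with the sham side as well as baseline, because a loose thread can itself cost some acuity.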